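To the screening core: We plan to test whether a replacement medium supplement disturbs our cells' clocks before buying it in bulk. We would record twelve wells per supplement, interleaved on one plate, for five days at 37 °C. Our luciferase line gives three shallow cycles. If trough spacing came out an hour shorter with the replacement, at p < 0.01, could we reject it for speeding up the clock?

Reply: Plate position is the usual worry, but interleaving takes care of that. My concern is that every replicate passes through one of several defensible definitions of the quantity. Whatever that choice contributes is common to them all, so it never enters the error bar. Anatomists meet this when the same molars prove larger than predicted by length and smaller by area.

Your definition is trough spacing. With three troughs, moving the last by two hours produces your entire effect. Weak rhythms can even shorten significantly by one marker and lengthen by another, probably because the waveform changes between cycles. You might reject the supplement for something it doesn't do.

That result alone would therefore be tentative. Ask us for five periods per well over hours 24 to 96, from a damped cosine fit, peaks, troughs, rising mean-crossings and falling mean-crossings. We will test each separately, with Bonferroni correction. If the directions agree, report that direction and the range of sizes. If significant effects conflict, record the supplement's effect on period as unresolved.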